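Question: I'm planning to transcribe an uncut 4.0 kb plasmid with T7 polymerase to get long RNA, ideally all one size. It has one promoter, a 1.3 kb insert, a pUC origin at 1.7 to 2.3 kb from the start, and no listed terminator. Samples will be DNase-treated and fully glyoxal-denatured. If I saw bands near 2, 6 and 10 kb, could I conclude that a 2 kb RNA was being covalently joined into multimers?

Best answer: Most people would first suspect RNAs sticking together, but full denaturation rules that out. Look instead at the route, which takes the enzyme repeatedly through DNA assumed to be neutral because nothing relevant is marked on it. Annotations are incomplete, and a leaky stop on a closed track releases some product at every lap. That makes evenly spaced sizes without any joining.

Your bands would be 4 kb apart, which is one plasmid length, and the smallest would end inside the origin. Joining 2 kb units should also give 4 and 8 kb. You would be proposing ligation to explain an ordinary pattern of termination.

The pUC origin can act as an unlisted T7 terminator, probably through a terminator-like sequence. Expect lengths of d + kP, with d the distance to the stop, P the plasmid length and k the completed laps. If about half stop on each pass, as they can, each rung holds about half as many molecules as the last.

For one size, use a linear template that ends before the origin, which here allows up to 1.7 kb. For 6 kb, say, clone at least 4.3 kb more between promoter and origin, cut at 6 kb, and check a small reaction on your denaturing gel for stops in the added DNA.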